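Dear colleague,

A hasty reader might take rising activity in the mouse dentate gyrus for learning. Yet the slow calcium indicator used to watch those neurons can, when strongly expressed, make them more excitable and even cause seizures.

A yeast geneticist can be fooled in the opposite direction. A tagged fragment that traces prion aggregates can abolish a mutation's effect on their size, possibly by recruiting chaperones. Both reporters meddle with their subjects, which brings me to your project.

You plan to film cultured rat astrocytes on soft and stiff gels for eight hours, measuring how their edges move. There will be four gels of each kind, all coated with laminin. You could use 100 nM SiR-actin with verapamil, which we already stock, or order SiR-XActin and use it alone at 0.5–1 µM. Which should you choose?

Either dye will occupy the filaments whose work you are measuring, and a bound reporter can invent behaviour or mask differences. Induced blebs could be your false learning signal, while a stiffness effect could disappear like the yeast mutation's.

Order SiR-XActin, which binds far more weakly. In HeLa cells it avoids the blebs and aggregates that 100 nM SiR-actin can cause in six hours, and needs no verapamil, which can hasten blebbing to within an hour. Add it two hours ahead and don't wash. Astrocytes may respond differently, so first compare stained and solvent-only cells on both gels, in transmitted light, for ten hours.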